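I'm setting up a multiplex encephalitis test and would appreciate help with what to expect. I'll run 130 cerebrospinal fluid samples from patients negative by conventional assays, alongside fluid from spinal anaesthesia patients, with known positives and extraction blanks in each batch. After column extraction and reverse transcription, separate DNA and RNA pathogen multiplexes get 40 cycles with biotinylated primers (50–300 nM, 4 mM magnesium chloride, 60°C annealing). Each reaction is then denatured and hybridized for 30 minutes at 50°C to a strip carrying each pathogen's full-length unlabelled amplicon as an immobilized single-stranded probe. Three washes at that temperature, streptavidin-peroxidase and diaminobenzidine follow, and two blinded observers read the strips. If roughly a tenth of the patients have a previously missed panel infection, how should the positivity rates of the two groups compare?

The detail that stands out is the full-length probes. A strand that captures the biotinylated product also carries the exact complement of its biotinylated primer, and you have no step to remove unused primers. Forty multiplex cycles may add labelled primer dimers and off-target products bearing those same sequences, but the free primers alone are enough to cause trouble.

At 50–300 nM, each primer supplies roughly 1–8 pmol in a 25 µL reaction, far more than peroxidase detection needs, and much of it remains in a negative sample. Primers that anneal at 60°C should bind well at 50°C and survive ordinary washes at that temperature. Very low salt or formamide could strip them, but you describe neither.

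I would therefore expect colour on many or all probe lines in both groups, and in the extraction blanks. Instead of about 13 of 130 patients versus almost no controls, both rates could approach 100%, hiding the real infections. The blanks would expose the failure, but they would not rescue the results, and blinded reading cannot help.

Before using the cerebrospinal fluid, switch to internal probes that exclude both primer sequences. Primer cleanup alone is less dependable because labelled artefacts can remain. Check that no-template reactions give clean strips and that known positives stain only their own lines. You could then expect roughly 10% versus near zero, confirming new positives by independent PCR or sequencing.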